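Choosing conditions for a cell death assay

It is tempting to label a mutant protein functional once it repairs mismatched DNA in a tube. However, a mutant that fails in cells can pass at ordinary salt and falter at slightly higher salt, where the normal protein still works. Low salt possibly props up its weak grip on other proteins.

A peptide that dislodges a sodium channel from its tether invites a similar mistake. It leaves resting neurons apparently unchanged but cuts the current in sensitized ones, probably because their additional surface channels rely on tethering. Both assays say "no effect" when the conditions that make the effect matter are left out.

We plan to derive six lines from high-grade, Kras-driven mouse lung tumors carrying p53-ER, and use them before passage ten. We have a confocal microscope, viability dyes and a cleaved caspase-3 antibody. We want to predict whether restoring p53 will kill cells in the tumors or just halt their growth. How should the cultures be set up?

A prediction about intact tissue will rest on isolated cells, and the barest conditions risk missing whatever depends on context. Here the culture format corresponds to the buffer or the neuron's state, and a poor choice would understate killing.

In this system, p53 can cause arrest alone on plastic but both arrest and apoptosis in Matrigel, matching tumors. The mechanism is unknown, so no single additive can be prescribed as salt can. Other groups get mixed results, so test the difference in each line.

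1. Embed about 5,000 cells per well in cold 3:2 Matrigel and medium, and seed comparison monolayers.
2. After 48 hours, give 100 nM 4-hydroxytamoxifen or vehicle, refreshed daily. Include fusion-free cells.
3. After 72 hours of treatment, stain intact cultures for live and dead cells, and parallel ones for cleaved caspase-3.
4. Report apoptosis when both measures exceed vehicle, labeling each result with its format.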